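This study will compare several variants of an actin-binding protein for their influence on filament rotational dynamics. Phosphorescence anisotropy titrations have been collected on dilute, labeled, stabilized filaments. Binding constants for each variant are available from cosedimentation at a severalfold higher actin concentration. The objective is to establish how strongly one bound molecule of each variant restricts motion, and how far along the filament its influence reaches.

Occupancy is conventionally computed from existing Kd and Bmax values, but these apparent constants can shift with actin concentration, and for some variants only. A twofold overestimate is plausible and would halve a variant's apparent effect per molecule. Neither replication nor depletion correction would remove that bias.

**Occupancy.** We will repeat cosedimentation for every variant at the optical assay's actin concentration, labeling, stabilization, buffer and temperature, scaling up volumes to recover measurable pellets. These measurements will cover the complete titration and be the sole source of v, molecules bound per protomer. Because transfer failure is sparsely documented, we will display extrapolated curves alongside them.

**Model.** Initial and final anisotropies will give θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. We will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 representing bare actin. Maximal restriction, θ0 − θsat, and approximate reach, n, will be separate outcomes. Cooperativity will require a clearly better fit than a line.

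**Controls.** Turbidity and interfilament FRET, which can overlook loose bundles, will assess bundling against a 20 mM MgCl2 positive control.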